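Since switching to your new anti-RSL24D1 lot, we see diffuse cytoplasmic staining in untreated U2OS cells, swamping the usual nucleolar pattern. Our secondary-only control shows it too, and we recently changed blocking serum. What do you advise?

The new blocking serum is the likeliest cause. Because the haze appears in your secondary-only control, the anti-RSL24D1 lot isn't needed to produce it.

Check the serum species first, since your secondary may recognise its IgG. Anti-goat secondaries, for example, bind goat serum and often sheep or bovine IgG too. Return to the old serum, or block for an hour in 5% normal serum from the secondary's host species.

The next suspect is excess or aggregated secondary. Spin it at 12,000 g for 10 minutes, use 1 to 2 µg/mL, and wash three times for five minutes. Autofluorescence is less likely, and usually improves with fresh 4% formaldehyde for 10 to 15 minutes or a far-red secondary.

To distinguish these in one run, image secondary-only coverslips blocked with old serum, new serum and 3% IgG-free BSA at identical settings, alongside one without antibodies. Haze only with the new serum confirms the block, haze with all three implicates the secondary, and haze without antibodies means autofluorescence.

Include a fully stained coverslip in the old block or BSA, where the nucleolar pattern should return. If that stays diffuse despite a clean control, titrate the primary, ideally beside the old lot, and send us the images and lot numbers.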